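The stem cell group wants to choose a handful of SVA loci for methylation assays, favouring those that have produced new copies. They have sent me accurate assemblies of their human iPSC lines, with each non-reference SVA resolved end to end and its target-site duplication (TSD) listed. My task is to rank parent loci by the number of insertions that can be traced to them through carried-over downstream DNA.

The trace a parent leaves in its offspring may be only about 9 bp long, often nothing beyond its own TSD. A prolific parent may also have scattered its flank around the reference. If I accepted only unique matches of 30 bp or more, a busy locus could score zero.

I'll start from every stretch between an element and its downstream TSD that is neither SVA nor tail, treating lone substitutions as tail.

When a long stretch aligns in several places, I'll discount locations where it ends in poly(A) or shares flanking TSDs with an SVA, as these are likely other offspring. Upstream of the surviving location, I'll look for an SVA whose TSD appears in the stretch.

When a stretch is too short to map, I'll line up its whole insertion against similar SVAs plus flanks. A parent earns credit if the stretch matches from the first base after its tail, beginning with its TSD. Unmatched stretches go unassigned.

How often short matches mislead is unmeasured, so I'll try unrelated SVA flanks too and see whether the ranking holds without them.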